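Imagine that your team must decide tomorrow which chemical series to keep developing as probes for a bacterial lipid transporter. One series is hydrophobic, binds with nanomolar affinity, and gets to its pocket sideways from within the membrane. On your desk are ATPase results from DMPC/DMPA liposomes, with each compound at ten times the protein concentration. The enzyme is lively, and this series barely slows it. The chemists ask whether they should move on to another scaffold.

Tell them to wait, because good inhibitors could give you exactly that result. Those lipids can push the required dose up roughly thirtyfold, perhaps because compounds penetrate them badly. The evidence is limited, so check it yourself. Put the protein into native-like POPE/POPG, four to one, at the same lipid-to-protein ratio. Titrate both preparations from equimolar to at least three hundredfold, with equal preincubation and separate solvent controls. Then judge the series by low-dose inhibition in the native-like membrane, since enormous doses may simply wreck the bilayer.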